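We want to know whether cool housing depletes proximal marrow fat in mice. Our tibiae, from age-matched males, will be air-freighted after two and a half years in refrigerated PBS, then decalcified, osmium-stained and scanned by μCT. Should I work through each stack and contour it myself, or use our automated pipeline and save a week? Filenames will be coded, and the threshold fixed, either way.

Best answer: People will warn you about observer bias, but coded files and a fixed threshold take care of that.

What separates your options is whether anyone sees the boundary around the thing being measured. Software that totals the signal within a shell can't distinguish depletion in life from leakage afterwards, and old, travelled shells may not be whole.

Your shell is the proximal cortex, which can tear and spill marrow in tibiae stored that long and flown. Nobody has shown which circumstance, if either, does it. The result is low proximal and total fat with distal fat preserved, just like the depletion you hope to find. Torn controls could equally mask a real effect. Good distal staining therefore vouches for nothing higher up.

Go through the stacks yourself, and make the first pass about the cortex. Adjust the contrast until the decalcified wall shows, and record splits with lost or escaping marrow before interpolating anything. Count these by housing temperature, and compare torn with intact bones in each region within each group. Then run your primary proximal and total comparisons on the intact set.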